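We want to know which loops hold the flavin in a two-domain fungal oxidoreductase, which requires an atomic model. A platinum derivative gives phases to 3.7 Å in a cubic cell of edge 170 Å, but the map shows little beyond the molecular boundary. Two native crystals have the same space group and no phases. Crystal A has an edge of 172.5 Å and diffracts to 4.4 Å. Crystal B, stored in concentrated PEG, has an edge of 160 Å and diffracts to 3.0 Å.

The route follows from what each crystal measures. Its reflections sample the molecule's Fourier transform at points set by the lattice. An identical cell repeats the same samples and adds little phase information. A changed cell supplies new samples, which constrain the phases provided that the molecule is unchanged.

Cross-crystal averaging imposes that condition as ρ₂(Rx + t) = ρ₁(x) for every point x inside a mask, where R is a rotation and t a translation. If the domains move relative to each other, each needs its own R and t. A 20° swing displaces density 20 Å from the hinge by 2 × 20 × sin 10°, or about 7 Å. One operator then mixes unrelated features, and an envelope is too crude to supply several.

B has (160/170)³ ≈ 0.83 of the phased cell's volume, so such motion is plausible. A differs by only 1.5% in edge, enough to change the sampling with less risk. A therefore comes first, despite its resolution.

1. Assess A by I/σ and Rpim ≈ Rmerge/√(multiplicity − 1), because Rmerge rises with multiplicity.
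2. Density-modify the platinum map, place tentative helices and build a mask around them.
3. Index consistently and average in DMMULTI, supplying only amplitudes and sigmas for A. Start with the same orientation and position relative to the symmetry axes, and refine the operator.
4. Look for better connectivity and secondary structure, then assign the domains. Side chains are unlikely yet.
5. Search B by molecular replacement with each domain's density separately. This allows independent placement and avoids crude coordinates. If one searches poorly, suspect an internal hinge.
6. Check that any borderline hit, with a Z-score near 6, adjoins the confidently placed domain.
7. Calculate combined phases. Build only if both domains become interpretable, and confirm with Rfree before examining the flavin loops.

Practical support for this order is slight and the percentages are not thresholds, so let the maps decide.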